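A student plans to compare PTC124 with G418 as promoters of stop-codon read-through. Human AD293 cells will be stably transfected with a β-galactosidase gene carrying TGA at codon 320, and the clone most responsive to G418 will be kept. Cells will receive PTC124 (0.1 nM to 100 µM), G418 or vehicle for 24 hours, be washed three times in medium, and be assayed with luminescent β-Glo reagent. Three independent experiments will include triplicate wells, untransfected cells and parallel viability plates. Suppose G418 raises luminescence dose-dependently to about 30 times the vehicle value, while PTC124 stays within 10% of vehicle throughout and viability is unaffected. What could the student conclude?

If this negative result were wrong despite good controls, the first suspect would be the detection chemistry. β-Glo uses firefly luciferase to measure luciferin released by β-galactosidase, and PTC124 inhibits that luciferase. Carried-over drug could therefore hide a rise without affecting the G418 wells. However, three washes should remove most of it, and inhibition would have to cancel induction almost exactly across a millionfold concentration range. A flat curve makes that very unlikely. Because the luciferase is added only at detection, it cannot accumulate in the cells through drug stabilization either.

Could the reporter be too insensitive? A 30-fold, graded response shows ample range, and a 10% rise would be only about 0.3% of the G418 increase. Even if endogenous background supplied much of the vehicle signal, which the untransfected cells will show, any hidden effect would be tiny beside that of G418.

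Choosing the most G418-responsive clone might also favour that drug. Yet it mostly selects for a well-expressed reporter that can yield active enzyme upon read-through, which should help any effective compound. It might alter the size of the G418 response, but is unlikely to abolish a substantial PTC124 response selectively.

The student can conclude that G418 promotes read-through of this TGA reporter, while PTC124 produces no detectable read-through from 0.1 nM to 100 µM over 24 hours, with no sign that toxicity explains the difference. That is a sound negative for this construct in these cells, although it does not establish inactivity at every stop codon context or in every tissue.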